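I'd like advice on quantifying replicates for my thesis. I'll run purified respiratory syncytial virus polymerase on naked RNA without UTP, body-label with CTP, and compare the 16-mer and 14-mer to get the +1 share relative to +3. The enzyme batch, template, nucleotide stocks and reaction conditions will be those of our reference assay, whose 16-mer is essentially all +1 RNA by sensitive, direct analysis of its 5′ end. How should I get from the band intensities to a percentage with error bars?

Use the ordinary two-band calculation. It overstates +1 initiation when RNA from +3 contributes to the longer band, which does occur with this polymerase in reactions lacking UTP. Your 16-mer's origin, though, is already established by a sensitive end analysis under the conditions you will use. With negligible downstream RNA in it, there is nothing to subtract and no reason to present the result merely as a ceiling.

Image the gel within the detector's linear range and subtract local background from each band. Divide each signal by the number of labeled C residues in that product, so that the values reflect numbers of molecules. Calling the corrected 16-mer value L and the corrected 14-mer value S, the +1 percentage among these products is 100 × L / (L + S).

Calculate this separately for each independent reaction, then plot the individual values with their mean and standard deviation. Mention the reference assay's end analysis in your methods, and count the 16-mer as +1 and the 14-mer as +3.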